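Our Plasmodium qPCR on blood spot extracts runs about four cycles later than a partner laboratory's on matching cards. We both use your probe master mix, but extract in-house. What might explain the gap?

My best bet is that less DNA reaches your reaction, through either a smaller blood input or poorer extraction. Four cycles is about 16-fold, so several differences may be adding up.

1. You may be testing less blood. Compare punch size and number, elution volume and template volume. A 6 mm punch holds four times as much as a 3 mm punch, and eluting in 50 rather than 200 µL gives up to another fourfold, which together could explain everything.

2. Recovery from the paper may be poor. For columns, submerge the punches in lysis buffer, heat at 85°C for ten minutes, then cool, add proteinase K and shake at 56°C for an hour. Check that ethanol was added at binding and to the wash concentrates, and let warm elution buffer stand for five minutes. If you instead lyse in hot guanidine thiocyanate, compare lysis times and buffer recipes, especially alcohol content. Overnight at 65°C can lose scarce P. falciparum DNA while the human control looks fine, so try one hour on three low-density spots and judge by the parasite Ct.

3. Haem or ethanol may be inhibiting the PCR. Run an extract neat and diluted 1:5, which should cost about 2.3 cycles. A much smaller shift, or an earlier Ct, indicates inhibition. Add a wash and a dry spin, or, with Chelex, improve the prewash and avoid transferring beads.

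4. The assays or analysis may differ. Confirm that you use the same target, primers, probe and cycling, since multicopy targets and protocols that also detect RNA come up earlier. Ct values also depend on the instrument and threshold, so compare copy numbers against a shared standard.

The quickest way to separate these is to swap extracts from about five matching cards and run both sets, with your dilutions and a common standard, in each laboratory. If your extracts are late in both places, look at input, recovery or inhibition. If everything is late on your instrument, look at the PCR setup and analysis.

If the gap remains unexplained, extract one of their stored cards beside yours to check for humidity damage, then try their exact protocol. Meanwhile, treat negatives cautiously, because you could be missing light infections.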